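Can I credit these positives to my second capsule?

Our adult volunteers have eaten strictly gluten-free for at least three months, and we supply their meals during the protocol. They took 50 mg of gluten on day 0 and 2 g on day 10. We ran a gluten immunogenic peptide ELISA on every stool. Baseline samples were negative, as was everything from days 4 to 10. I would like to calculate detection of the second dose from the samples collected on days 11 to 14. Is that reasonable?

Yes, you can credit them to the second capsule and calculate the rate as usual.

Attribution becomes a problem when a gram-scale dose, or a normal diet, comes shortly before the dose of interest. Peptides from that much gluten can reappear a week or more later, even after several negative days, and look just like a new small exposure. A positive that fits both doses' excretion windows then has no certain source.

Your earlier dose was only 50 mg. Its window is roughly 0.5 to 3 days, so about four days is the suggested gap. That figure rests on limited evidence, but your ten days leave a wide margin. Ordinary gluten-containing meals ended months ago. Days 11 to 14 therefore fall within the window of the 2 g capsule alone.

Count the volunteers with at least one positive on those days and divide by the number who provided stool in that period. Report the proportion with a binomial confidence interval, describing it as detection one to four days after 2 g.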